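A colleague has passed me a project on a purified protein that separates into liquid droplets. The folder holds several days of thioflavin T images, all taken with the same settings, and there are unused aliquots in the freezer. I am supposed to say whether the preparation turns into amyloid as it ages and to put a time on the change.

I need a signal that reliably changes when fibrils appear, and these pictures may not supply one. Newly made droplets already stain, so counting glowing ones would date conversion too early. They may then stay round and look no brighter as amyloid forms, so waiting for a change could miss it altogether. Even putting brightening on a checklist would let it veto a real conversion.

I will thaw more protein and follow total fluorescence in sealed wells from the moment of mixing, at steady temperature. After subtracting the dye blank, I will scale each clearly rising trace from zero for fresh condensates to one at the plateau. The crossing at 0.5 is my half-time, which I will repeat across preparations. It marks half the signal change, and need not mean half the protein.

I also need negative-stain electron micrographs showing unbranched fibrils that were absent initially, including in a sample aged without dye. If the trace stays flat, an electron microscopy time course can catch fibrils that stain poorly. The existing images will document condensation and shape.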